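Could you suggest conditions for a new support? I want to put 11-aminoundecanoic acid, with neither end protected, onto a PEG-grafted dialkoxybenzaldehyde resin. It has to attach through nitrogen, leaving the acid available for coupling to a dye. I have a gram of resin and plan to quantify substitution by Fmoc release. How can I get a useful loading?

Your key choice is the drying agent. On indole aldehyde resin at 150 mg scale, molecular sieves load such amino acids about three times as well as the customary trimethyl orthoformate, even in acetic acid/methanol. That advantage is not established for your support, so run duplicate portions with each agent, keeping everything else equal.

For each portion, suspend resin bearing 0.122 mmol of aldehyde in 5 mL of anhydrous methanol. Add either 5 g of 3 Å sieves or your normal orthoformate charge. Introduce 2.43 mmol of amino acid predissolved in 7.5 mL of glacial acetic acid, as the usual solvents dissolve it badly. Shake the tubes on their sides at 37 °C for 18 hours.

Separate the suspensions from any sieves, retrieving trapped beads with supernatant. Give each 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol and stir for 18 hours at ambient temperature. Vent inside a hood for hydrogen and any HCN, and segregate the cyanide waste.

Wash out dust with methanol, Fmoc-protect, wash, dry and assay per gram against unloaded resin. If both sets load poorly, examine solubility, resin and reductant. Keep orthoformate if it is adequate and comparable or better. Adopt sieves if their lead clearly exceeds the scatter between duplicates.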